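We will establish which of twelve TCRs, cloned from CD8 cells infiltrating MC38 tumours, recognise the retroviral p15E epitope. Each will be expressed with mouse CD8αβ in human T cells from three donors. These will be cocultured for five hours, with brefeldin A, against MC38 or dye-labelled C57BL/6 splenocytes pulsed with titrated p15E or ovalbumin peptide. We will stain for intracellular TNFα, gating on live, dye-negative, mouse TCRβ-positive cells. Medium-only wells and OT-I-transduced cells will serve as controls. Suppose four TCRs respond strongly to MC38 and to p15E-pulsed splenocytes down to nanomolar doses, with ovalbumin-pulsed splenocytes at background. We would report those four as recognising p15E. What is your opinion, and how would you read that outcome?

The first thing to check is whose TNFα you would be counting. Splenocytes include mouse T cells that carry TCRβ and can make cytokine, but the dye excludes them, along with conjugates containing them. MC38 cells lack TCRβ, and untransduced human cells fall outside the gate too. Brefeldin A keeps TNFα inside the cell that made it, limiting loss through surface shedding. The signal should therefore belong to your transduced cells.

Next is whether the peptide reaches them properly. The p15E epitope is presented by H-2Kb, which both targets supply, and mouse CD8αβ provides the matching coreceptor. Free peptide could reach the human cells, but they have no Kb on which to display it. Brefeldin A blocks export of new peptide-MHC complexes, yet pulsed peptide loads at the surface, and existing complexes on MC38 should suffice for five hours. A strong response would show that they did.

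Could something else trigger the cells? Endogenous human receptors might react to mouse MHC, or mispaired chains might create new specificities. Either should also show up against ovalbumin-pulsed splenocytes, as should any meaningful presentation of endogenous retroviral antigen by C57BL/6 cells. Those wells are at background, while OT-I tests that the ovalbumin peptide is actually presented. Weak cross-reactivity or a peptide contaminant would be more worrying if responses appeared only at micromolar doses.

The remaining limits concern claims you aren't making. The MC38 response fits recognition of naturally processed p15E, although it doesn't prove that this is the only tumour ligand. Likewise, a silent TCR could be poorly expressed rather than have another specificity.

I would go ahead as planned and report those four as recognising p15E. With a titratable, peptide-specific response on otherwise identical targets, I think the risk of misassignment is low, and I would be confident in that reading.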